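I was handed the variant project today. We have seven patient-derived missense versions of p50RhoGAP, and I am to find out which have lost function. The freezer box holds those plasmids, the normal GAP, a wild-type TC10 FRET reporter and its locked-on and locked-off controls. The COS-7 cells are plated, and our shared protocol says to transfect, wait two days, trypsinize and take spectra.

What do I need to recognize a broken GAP? The reporter must stay on unless a working GAP turns it off. Trypsinization alone can take TC10 from almost fully on to baseline, making every variant look dead, however evenly I handle them. So I'll read the cells attached, first confirming that reporter alone sits near the locked-on control and that normal p50RhoGAP lowers it. The evidence comes from HEK293T, so I'll also compare attached and lifted COS-7. If lifting lowers the signal, I'll save that preparation for testing GEFs.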